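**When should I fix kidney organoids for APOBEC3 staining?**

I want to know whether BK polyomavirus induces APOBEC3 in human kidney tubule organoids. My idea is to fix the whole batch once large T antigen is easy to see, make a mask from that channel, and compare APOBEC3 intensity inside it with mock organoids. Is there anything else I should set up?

Set up a time course before you spend the batch. In human ureter organ cultures, your design would miss the response to this same virus. Large T antigen and VP1 are all over the urothelium at day 14, when there is hardly any APOBEC3. Those cultures should be fixed at about day 21, when APOBEC3 is widespread around infected cells being pushed out of the surface. Most of it is in neighbours without viral antigen, exactly the cells your mask discards. The delay and the clustering might come from short-range interferon released once cells are injured.

Kidney organoids are a different tissue, so you need to find their schedule, and whether they respond at all. Fix a few infected and mock organoids when antigen becomes obvious, then at intervals until you see nuclear inclusions, disintegrating nuclei or shedding. Co-label APOBEC3 and large T antigen, and add a second mask for adjacent antigen-negative cells.

Hold the main batch until you have scored both masks through visible damage, and pick its fixation day from that series.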